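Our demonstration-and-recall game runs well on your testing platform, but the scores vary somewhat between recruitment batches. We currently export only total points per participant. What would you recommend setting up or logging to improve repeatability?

I'd start by exporting one row per trial, because totals can't tell you whether batches differ in who took part, what they were shown or how they played. Some variation is expected anyway. With 30 people per batch, two batch means will differ by more than half a participant standard deviation about one time in 20 through sampling alone, so plot your existing means with confidence intervals before changing the game.

I'd record the following:

- For each trial, save the participant ID, condition, trial number, stimulus ID, correct answer, actual response, response time and points. Keep timeouts distinct from errors.
- For each demonstration, save its intended and actual duration, the delay before recall, any replays or loading failures, and any loss of window focus.
- For each session, save the batch, date, local time, task version, random seed, device, browser and window size.
- For each participant, save age, language, previous participation, practice score and comprehension attempts. Keep partial records from dropouts too.
- For each batch, keep the advert, pay, eligibility filters and numbers started, finished and excluded.

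For the setup, freeze one version of the task, preload the demonstrations, and use a fixed or counterbalanced stimulus set so that no batch draws easier material. Keep pay, device requirements and launch times consistent, block repeat participants, and set exclusion rules in advance. Most importantly, randomise conditions within every batch and include batch in the analysis, so that a general shift in scores can't masquerade as a treatment effect.

It also helps to give everyone the same five to ten baseline recall trials before the manipulation. If those move with the batch scores, suspect recruitment or testing conditions. If they hold steady, look at the main task's stimuli and delivery.

Before the next launch, run through it yourself, abandon a second run halfway, and check that both appear in the export and that you can rebuild the total score from the trial rows.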